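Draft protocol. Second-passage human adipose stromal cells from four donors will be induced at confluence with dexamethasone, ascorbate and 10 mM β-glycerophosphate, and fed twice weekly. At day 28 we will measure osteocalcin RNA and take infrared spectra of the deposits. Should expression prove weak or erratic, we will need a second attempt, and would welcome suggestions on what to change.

Comments. Exhaustion from long expansion is the obvious worry, but is unlikely at second passage.

More telling is that everything rests on one strong, customary dose. When a response peaks and then declines, too much stimulus can look like too little. Soil bacteria given a standard ultraviolet dose can yield few extra mutants, though a far smaller dose yields many, probably because heavy irradiation kills the cells that would be counted.

Here the stimulus is phosphate, and you might dismiss capable donors or add still more. In marrow cells, osteocalcin tends to rise with phosphate but fall at 10 mM added sodium phosphate. Separately, β-glycerophosphate releases different amounts according to donor, culture age and time since feeding. Findings vary between laboratories, and for adipose cells this is only a suspicion, so test it.

1. Supply phosphate directly, from a sterile 0.3 M sodium phosphate stock at pH 7.4.
2. Try 3 mM added, with doses on either side, alongside your original medium. Include induced wells without added phosphate for RNA.
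3. Assay spent medium to see whether phosphate holds steady.
4. Wash layers in Tris-buffered saline, extract in acid, and measure calcium and phosphate colorimetrically. Treat a molar ratio well below 1.63 as probable precipitation, however good the spectrum looks.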